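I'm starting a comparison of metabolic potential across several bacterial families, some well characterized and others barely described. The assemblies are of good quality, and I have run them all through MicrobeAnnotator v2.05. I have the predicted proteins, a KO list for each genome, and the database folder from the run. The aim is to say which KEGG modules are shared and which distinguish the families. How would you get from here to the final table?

Strip out every KO whose KOfam profile has no bit score threshold before you calculate anything. Such profiles rest on very few sequences, and MicrobeAnnotator v2.05 treats even a chance resemblance to one as an annotation. These calls can make up roughly a tenth of your annotated genes, and many will be wrong. Used as they are, your lists could show families sharing modules they lack. Selecting only KOfam calls leaves the errors in place.

First, read the profile metadata in your database folder, note the KOs without a numeric threshold, and delete them from every list, whatever their source label.

Second, decide whether any are indispensable. For each of those, score the sequences that built the profile against it, and restore only matches that equal or exceed the minimum. Filtering by e-value alone can let in functionally different relatives. Where you cannot do this, enter the affected modules as unassessed.

Third, keep the hits to other profiles that satisfy their thresholds.

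Fourth, recover divergent homologs, or your barely described families will look artificially poor. Use the raw search results, searching again if necessary. For every protein without a call, consider the hits with an e-value no greater than 1e-5 and at least half the required bit score. Accept a KO only when those hits are unanimous. Expect something like a tenth more annotated genes, varying widely by family. If you use anvi'o for this, specify the fraction explicitly.

Fifth, build the table from one KO per protein, choosing the accepted hit with the smallest e-value.

Finally, see how completeness shifts with deletion and with recovery. Follow up short modules that are surprisingly complete in unrelated families, and verify decisive genes through reference alignments, conserved domains, and nearby pathway genes. That inspection matters because the support for this procedure is computational and bacterial only, better cutoffs may exist, and a recovered homolog may prefer a related substrate.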